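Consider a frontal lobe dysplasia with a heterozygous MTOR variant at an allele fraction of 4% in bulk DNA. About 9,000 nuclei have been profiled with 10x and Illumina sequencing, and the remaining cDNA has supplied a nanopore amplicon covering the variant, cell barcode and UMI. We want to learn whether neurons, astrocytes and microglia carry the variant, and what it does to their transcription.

Each carrier has one mutant copy in two, so about 8% of nuclei are carriers. With balanced expression, n captured molecules all miss that copy with probability 0.5^n. The expected mutant share of genotyped nuclei is thus 0.08 × mean(1 − 0.5^n), or roughly 4% to 8%.

Amplification and sequencing follow capture. They may create chimeras or altered tags that look like new molecules with valid barcodes. This mechanism is unproven, but consensus would not remove such products, and barcode-only calling can far exceed the expectation. A severalfold excess calls for tighter support thresholds.

A real molecule can also leave a record in the Illumina library. Hence we genotype twice from quality-weighted UMI consensuses, once requiring only the barcode and once requiring a barcode and UMI pair recorded for MTOR by Illumina.

A few false calls can invent a carrier lineage, so only the strict set identifies carrier types. Expression tests need numbers, so the permissive set serves within those types, with directions checked against strict calls. Because microglial involvement is disputed, surviving mutant microglia need DNA genotyping before exclusion.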